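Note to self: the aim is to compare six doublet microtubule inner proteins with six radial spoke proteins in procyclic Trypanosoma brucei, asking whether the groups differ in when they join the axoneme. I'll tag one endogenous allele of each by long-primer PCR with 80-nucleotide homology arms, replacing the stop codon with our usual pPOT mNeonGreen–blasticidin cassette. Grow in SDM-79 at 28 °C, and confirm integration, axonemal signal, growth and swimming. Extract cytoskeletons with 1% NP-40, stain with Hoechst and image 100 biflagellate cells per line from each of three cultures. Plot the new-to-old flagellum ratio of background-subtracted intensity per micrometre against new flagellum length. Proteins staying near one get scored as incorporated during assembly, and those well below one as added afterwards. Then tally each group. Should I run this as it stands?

The ratio should tolerate differences in brightness, since each cell supplies its own reference. A constant preference for untagged protein also cancels, because both flagella were built from the same mixture. Detergent could remove loosely bound protein, but stable attachment is a reasonable definition of joining the axoneme. Slow fluorophore maturation would dim the new flagellum, but mNeonGreen typically matures in minutes, whereas assembly takes hours.

The cassette is harder to dismiss. Routine pPOT tagging was designed to show where a protein goes, for which the timing of its synthesis matters little. Here timing is the measurement. Inserting the cassette at the stop codon replaces the transcript's native 3′ untranslated region, and trypanosomes, which transcribe genes polycistronically, rely heavily on that region to control how much protein is made and when.

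If arrival depends only on binding sites becoming available, this may be harmless. If it depends on supply, a normally late protein could be made early and enter the growing axoneme, or a mistimed tagged copy could fill remaining sites late. Neither effect has to cancel in the ratio. Correct integration, axonemal signal and normal swimming would reveal neither, especially with an untagged allele present. Because all twelve genes would share one regulatory sequence, a real difference between the groups could be flattened reproducibly across all three cultures.

That distortion is a risk of unknown size, but there is good reason to avoid it while the change costs little more than different primers. The plan should be run with N-terminal pPOT tags, which retain each native 3′ untranslated region. For any protein that does not tolerate a tag at that end, use a marker-free C-terminal insertion that preserves the region before including it in the tally.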